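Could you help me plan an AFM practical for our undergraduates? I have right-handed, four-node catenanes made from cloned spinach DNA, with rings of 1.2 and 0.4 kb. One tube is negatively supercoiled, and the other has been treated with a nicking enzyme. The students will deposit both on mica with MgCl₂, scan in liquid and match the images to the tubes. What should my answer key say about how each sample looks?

Provisionally, mark the more bunched sample as nicked. Students will expect supercoiling to compact DNA, but small circles lose most plectonemic crossings on Mg²⁺-treated mica. Meanwhile, right-handed linking induces positive writhe. A nicked large ring can fold into a positive loop encircled by its partner, gathering the crossings together. Negative supercoiling opposes this fold, so those molecules tend to lie open.

The evidence covers one geometry, so rehearse first. Image nicked and supercoiled unlinked plasmids in your buffer to confirm that few plectonemes survive, then count clustered catenanes from each labeled tube.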